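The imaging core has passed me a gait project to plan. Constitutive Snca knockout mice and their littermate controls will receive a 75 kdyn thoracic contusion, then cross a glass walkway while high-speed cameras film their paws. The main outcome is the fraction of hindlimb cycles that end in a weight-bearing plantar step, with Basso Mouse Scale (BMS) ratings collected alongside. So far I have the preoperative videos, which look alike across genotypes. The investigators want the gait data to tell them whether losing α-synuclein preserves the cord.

Most people would start by comparing stepping between genotypes, adjusting for speed, and calling the poorer group more damaged. But a camera records the same behaviour a rater sees. These knockouts can fall about two BMS points behind while retaining more axons and moving just as much. Injury probably makes stepping depend more on descending dopamine, uncovering a weakness that neither baseline videos nor shams can show.

Keeping dopaminergic drugs out would leave that ambiguity in place. I need a direct receptor agonist, which works without dopamine release.

1. I will collect drug-free BMS before surgery, on days 1 and 3, and weekly from day 7, filming whenever mice can cross. Only these sessions enter the recovery curves.
2. On days 7 and 14, I will assess both genotypes and then inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, or vehicle by random assignment.
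3. After 15 minutes, the same blinded raters will rescore, noting who reaches plantar stepping (BMS of at least 4), and I will film again.
4. I will record 10 minutes of movement time with and without drug to detect general stimulation.
5. For each outcome, I will subtract each mouse's pre-injection value from its post-injection value and test the genotype-by-treatment interaction.

Brief improvement in knockouts alone, with activity unchanged, would suggest surviving but underdriven circuits. Equal gains would suggest nonspecific facilitation. No gain would leave structural damage, inadequate dosing and other transmitters unresolved.

Support for the challenge is limited and rests on BMS, so I must check that the video measure agrees with it. Controls that already step may have little room to improve, which makes similarly impaired controls worth adding. Even a clear rescue would not prove dopamine deficiency. Whether tissue was preserved must come from axon and neuron counts out to about 600 µm from the epicentre, split by sex.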